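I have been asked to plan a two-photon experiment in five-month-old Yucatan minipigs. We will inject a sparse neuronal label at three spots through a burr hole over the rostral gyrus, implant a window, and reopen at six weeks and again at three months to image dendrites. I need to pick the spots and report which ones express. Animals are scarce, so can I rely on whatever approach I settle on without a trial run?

My objective needs an unobstructed view of each spot at both visits. In these pigs, lateral sites end up under bone within 1–3.5 months, while medial sites stay visible. An evenly spaced trio could leave me with an empty stack that I would wrongly blame on the virus.

So I will inject toward the midline side, away from the sagittal sinus and cortical vessels, and register each spot to a vessel photograph. At each visit I will find the spots first. If bone covers one, I will extend the hole and resecure the window before imaging. If an exposed spot is dark, I will look for an opaque membrane, remove any I find and replace the window.

Mapping and uncovering need no trial, because they tell me directly whether I am looking at the site. Medial placement is a workable precaution, but it rests on limited observation, with no established safe margin. A polypropylene ring reduces ingrowth, yet I cannot count on it against burial.

I will proceed with medial spots, check their clearance in the first animal and come prepared to remove bone.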